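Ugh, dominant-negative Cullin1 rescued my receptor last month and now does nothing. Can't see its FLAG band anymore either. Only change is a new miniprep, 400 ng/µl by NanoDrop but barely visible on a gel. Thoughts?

My bet is that the new miniprep contains very little plasmid. A microlitre at a true 400 ng/µl should give a bright band, and NanoDrop also counts RNA and free nucleotides. You're probably transfecting a fraction of the intended dose, which explains losing both FLAG and rescue.

Run 1 µl uncut and a diagnostic digest beside a ladder of known mass, plus the old prep if any remains. A dsDNA dye assay such as Qubit will give you a more reliable concentration.

- A faint plasmid of the right size, perhaps with a haze near the dye front, suggests RNA carryover. Use resuspension buffer with fresh RNase A, usually 100 µg/ml, and keep it refrigerated.
- DNA near the well suggests genomic contamination. Mix by gentle inversion after adding lysis buffer, and keep lysis under five minutes.
- A smear that worsens in digest buffer suggests nuclease carryover, common with endA-positive strains such as Stbl3. Include the kit's optional wash or switch to NEB Stable.
- Wrong fragment sizes mean a rearranged or incorrect plasmid, so go back to the original stock.

I'd make a new prep whichever you see, since adding more of this one also adds more contaminant. Streak the original glycerol stock or retransform last month's DNA. Even an apparently empty tube, rinsed with 10 µl of water, usually gives colonies. Grow two or three with fresh antibiotic, at 30 °C if the backbone is lentiviral, and make an endotoxin-free midiprep from one verified by whole-plasmid sequencing.

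Then transfect your usual amount with a little GFP plasmid, alongside another FLAG construct that you trust, and blot at 24 to 48 hours. Poor GFP in both wells points to the cells or transfection reagent, while good GFP with no FLAG in either points to the blot. Once the Cullin1 band is back, I'd expect the rescue to return too.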